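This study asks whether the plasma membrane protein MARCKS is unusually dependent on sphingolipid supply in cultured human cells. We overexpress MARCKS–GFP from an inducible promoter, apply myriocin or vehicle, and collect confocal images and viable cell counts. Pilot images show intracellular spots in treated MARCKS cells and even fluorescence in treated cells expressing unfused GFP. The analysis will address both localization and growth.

**Primary comparator.** We will judge MARCKS against GFP carrying a plasma membrane lipid anchor, expressed from the same vector and promoter. Sphingolipid disruption can make even this inert protein punctate and toxic. Unfused GFP places little demand on membrane trafficking, so its normal appearance cannot establish specificity.

**Eligibility.** In untreated cells, anchored GFP must reach the surface, leave growth intact and approximate MARCKS in abundance. We will analyze doses at which unfused GFP cells grow well, with every construct receiving every dose.

**Endpoints.** We will calculate each construct's change in the fraction of cells with puncta, and its treated cell count divided by its vehicle count. These endpoints will remain separate because extensive puncta can accompany little toxicity.

**Interpretation.** Similar responses from MARCKS and anchored GFP will be reported as general mishandling of membrane-targeted proteins, without assuming an identical mechanism. Only a MARCKS response beyond the comparator's will count as potentially specific.

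**Uncertainty.** This concern rests on evidence from overexpressing yeast. Comparing anchored with unfused GFP will show whether it applies to our line.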